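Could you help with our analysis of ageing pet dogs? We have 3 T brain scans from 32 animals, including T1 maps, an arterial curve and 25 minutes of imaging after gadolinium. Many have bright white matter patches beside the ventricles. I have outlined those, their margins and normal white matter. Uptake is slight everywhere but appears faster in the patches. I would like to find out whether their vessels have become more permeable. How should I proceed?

Plan on presenting two comparisons side by side. Patlak analysis suits uptake this slow, but its slope, PS, is the product of permeability and vessel surface, so faster uptake could simply mean more vessel wall.

**Prepare the measurements.** Remove cerebrospinal fluid from the patch outlines. Fluid probability above 0.05 or T1 above 4000 ms are starting cutoffs from human imaging, so inspect how they perform in dogs. Fit each animal's mean regional curves, keeping the slope and the intercept, which is plasma volume (vp).

**Look before modelling.** Summarise both by region. Human findings disagree on whether vp is higher in lesions and margins, and may not transfer to dogs, so check each direction. Graph PS against vp to confirm shared ranges, linearity and comparable slopes.

**Make the main comparison.** In R, run `mmrm(PS ~ region + us(region | id), data = d)`, with id identifying the dog, then repeat with `+ vp`. Your main table should contain regional vp, its effect and the contrasts from both models with confidence intervals.

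**Probe the result.** Replace vp with each dog's average and the regional deviation from that average. Include age, sex and vascular risks such as hypertension. Since your patches adjoin the ventricles, where both parameters may be higher anyway, convert voxel distances to depth using d_cortex / (d_cortex + d_ventricle). Form three equal-volume bands of normal white matter and use the matching band as the reference. Repeat with extended Tofts to see whether the link between PS and vp depends on the fitting method.

**Word the conclusion carefully.** The unadjusted contrast tells you about leakage per tissue volume. An excess remaining after adjustment supports greater permeability without proving it. Losing the excess would not show that the barrier is healthy, because patches may have fewer, wider vessels with more plasma per unit surface. Resolving that would require dividing PS by a separate surface estimate, perhaps from vessel architecture imaging.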